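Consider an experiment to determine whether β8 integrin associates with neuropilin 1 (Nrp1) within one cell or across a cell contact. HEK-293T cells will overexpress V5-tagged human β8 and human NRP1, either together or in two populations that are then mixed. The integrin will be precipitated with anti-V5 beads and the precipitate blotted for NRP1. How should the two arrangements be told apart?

A blank from the mixed populations does not establish cis-only binding. In this system, a neighbour's NRP1 detectably co-precipitates only when the integrin cells also express Nrp1, although the evidence is limited to unquantified blots of this pair.

Therefore add a second co-culture, in which cells expressing β8 plus rat Nrp1 meet neighbours expressing human NRP1. Mix them 24 hours after transfection and lyse 48 hours later. Blot with a human-specific antibody that gives no band in lysate containing only the rat version, and normalize to recovered integrin. Include empty-vector neighbours to expose cross-reaction, and combine separately prepared lysates of the two populations to expose association after lysis.

Is this certain to reveal a trans complex? No. Both co-cultures may be blank, which means only that none was detected. If either control rivals the added co-culture, do not claim trans binding. If that co-culture alone gives a band, report evidence for a trans complex dependent on Nrp1 in the integrin cells, with protein or plasmid transfer not excluded.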